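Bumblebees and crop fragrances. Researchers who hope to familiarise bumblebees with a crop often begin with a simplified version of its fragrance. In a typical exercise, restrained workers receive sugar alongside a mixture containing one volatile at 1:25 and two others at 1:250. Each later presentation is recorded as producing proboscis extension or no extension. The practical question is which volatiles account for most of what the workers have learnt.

Whether an animal responds depends on both the strength of its memory and the intensity of the cue. An intense cue can compensate for a poor memory, so a binary record taken at training concentrations may understate differences or erase them. Equalising the concentrations does not solve this if all remain high.

The assay should therefore include a common low level:

Low test concentration = weakest training concentration ÷ 10.

Here, every volatile is presented without reward at 1:2500, then 1:250, then 1:25. Order is randomised within levels, and brief rewarded mixture trials maintain responding. The best-learnt volatile is expected to retain its effect as the others fade. Response proportions are reported with Cochran's Q and McNemar comparisons against the mixture, using 0.05 divided by the number of comparisons.

This interpretation requires that independent workers can learn and discriminate each volatile at 1:2500. Because the divisor comes from sparse honeybee evidence, a bumblebee pilot must also show that responses there are neither all maximal nor all absent. Any change of recipe calls for a new ranking.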